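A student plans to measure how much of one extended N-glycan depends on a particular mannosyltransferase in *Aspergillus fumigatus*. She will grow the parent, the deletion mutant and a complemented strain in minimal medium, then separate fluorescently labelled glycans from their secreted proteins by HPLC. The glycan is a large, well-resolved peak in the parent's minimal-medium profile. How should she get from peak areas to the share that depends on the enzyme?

Begin with what produces a peak. Each released glycan receives one fluorescent label, so within the detector's linear range its area is

A = k × m × g + B,

where m is the mass of protein processed, g is the amount of that glycan per unit protein, k combines recovery and detector response, and B is background.

The value of g belongs to a strain growing in a particular medium. With equal protein and identical handling, background cancels, giving

A(parent) − A(mutant) = k × m × [g(parent) − g(mutant)].

A loss can therefore show only if g(parent) is above zero. That requirement fails for Och1 in *A. fumigatus* AfS35 grown in minimal medium. The parent shows its Och1-dependent glycans in Sabouraud broth, but in minimal medium it lacks them just as the mutant does.

Here, the parent gives a large peak in the very medium the student will use. The requirement is met, and the ordinary comparison follows.

1. Grow replicate cultures of the three strains together in minimal medium and harvest them at the same time.
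2. Process equal masses of secreted protein in one batch, holding m and k constant.
3. Process uninoculated medium alongside them to estimate B.
4. Integrate the same retention window in each run and calculate S = A − B.
5. Divide the difference between strains by the parent's signal. Both k and m cancel, leaving the dependent share, f = 1 − S(mutant)/S(parent).
6. Check that complementation restores any lost signal, which ties the loss to the deleted gene.

A value near one means that essentially all of this glycan requires the enzyme. An intermediate value indicates partial dependence, and a value within replicate scatter of zero means that these cultures make the glycan just as well without it. She should go ahead in minimal medium and report f with its spread across replicates.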